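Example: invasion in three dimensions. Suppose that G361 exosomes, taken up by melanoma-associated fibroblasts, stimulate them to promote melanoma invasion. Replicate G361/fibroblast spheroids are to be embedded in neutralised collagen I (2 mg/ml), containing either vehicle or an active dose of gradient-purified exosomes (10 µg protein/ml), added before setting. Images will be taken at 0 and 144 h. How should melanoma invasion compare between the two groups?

I first wonder whether the exosomes survive being set into the gel. Most would have to be damaged or immobilised to erase an active dose. The collagen is already neutralised, though, and it sets by gentle self-assembly at physiological salt and temperature. At 2 mg/ml its pores are roughly micrometres wide, far larger than exosomes. Some vesicles may bind fibrils, but fibroblasts remodelling the gel will still meet them.

Next I ask whether the background really cancels, since G361 cells release their own exosomes in both groups. That would hide the effect if it already saturated the fibroblasts. It may narrow the gap, but a small spheroid's output is probably modest beside 10 µg/ml supplied from the outset, and the dose is stated to be active.

I also consider that fibroblasts can contribute to the outgrowth. Under the supposition, melanoma cells invade more too, so this affects the measured size of the effect rather than its direction. A melanoma label would separate the two.

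I therefore expect greater melanoma invasion in the exosome gels at 144 hours, seen as a larger invaded area or distance relative to each spheroid's starting image. Vehicle spheroids should show a lower, baseline level of invasion.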